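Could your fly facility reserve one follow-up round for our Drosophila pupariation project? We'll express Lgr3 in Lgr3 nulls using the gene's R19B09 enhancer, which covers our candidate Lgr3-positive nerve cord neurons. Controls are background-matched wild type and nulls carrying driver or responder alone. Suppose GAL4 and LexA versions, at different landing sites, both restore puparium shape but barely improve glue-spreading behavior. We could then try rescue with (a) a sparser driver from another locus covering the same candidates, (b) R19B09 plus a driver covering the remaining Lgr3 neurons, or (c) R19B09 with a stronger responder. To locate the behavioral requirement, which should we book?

The responder supplies Lgr3, but could supply too little or too much. Restored puparium shape shows that functional receptor is made, although behavior might need a different dose. The insertions can disrupt neighboring genes, and GAL4 or LexA can burden neurons. Obtaining the same result with different activators at different sites makes a landing-site accident or a GAL4-specific effect unlikely.

Both versions, however, contain R19B09. Besides directing expression, this fragment introduces an extra copy of regulatory DNA, which could compete for transcription factors or otherwise disturb gene expression in the very neurons under study. It also places both activators in the same cells, including any that tolerate them poorly. The driver itself might therefore impair glue spreading while permitting normal shape. This is only a risk, but the listed controls cannot reveal it. Nulls carrying driver alone already lack the behavior, and the wild type carries no driver.

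Consequently, failed behavioral rescue does not yet show that the candidates are insufficient. Option (b) is attractive if other Lgr3 neurons are needed, but it retains R19B09 and would fail again if that construct interferes. Even success would only implicate a broad remaining population. Option (c) addresses dosage, yet also retains the construct, and two expression systems that both correct shape give no particular reason to favor underexpression.

Option (a) alone reaches the candidates without the shared fragment. Its sparser pattern also makes success more informative, since rescue would show that Lgr3 in a small set of cells suffices for the behavior. Failure would remain compatible with inadequate expression or a need for additional neurons.

Book (a), and in that round score glue spreading in animals with normal Lgr3 carrying each driver alone, including the new one. If R19B09 impairs the behavior there, discard its failed rescues as evidence about location, and treat the new driver likewise. If all drivers are harmless and (a) still restores only shape, neurons outside the candidate set become the leading explanation.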